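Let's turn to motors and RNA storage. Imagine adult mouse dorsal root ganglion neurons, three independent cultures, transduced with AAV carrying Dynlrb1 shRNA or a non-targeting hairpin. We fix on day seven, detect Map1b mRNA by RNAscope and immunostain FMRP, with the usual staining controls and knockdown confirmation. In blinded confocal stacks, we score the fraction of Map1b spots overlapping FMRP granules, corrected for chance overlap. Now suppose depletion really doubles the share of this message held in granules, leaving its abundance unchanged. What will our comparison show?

Your score will track the real change provided that the spots are Map1b transcripts and remain countable inside granules. Nonspecific sticking of probes or detection reagents could add false spots and dilute the difference. However, RNAscope needs adjacent probe pairs to bind before the amplifier can assemble, so an isolated stuck probe gives essentially no signal. Map1b is also abundant in these neurons. False spots would have to make up a sizeable share of the total to hide a doubling, and background on that scale would be obvious with your negative control probe.

Packing within granules is another consideration. Proteins can shield RNA from probes, and several transcripts in one granule can merge into a single spot, both of which undercount the stored pool. But the usual permeabilization and protease treatment improve access, and only some of the probe pairs need to bind. As a rough illustration, if the true share rose from 15% to 30% and you counted granule transcripts with only half the efficiency of free ones, you would measure about 8% and 18%. The comparison would survive. Losing it would require detection within granules to fall by about half specifically after knockdown, and nothing here points to that.

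Finally, impaired dynein transport could enlarge FMRP granules or crowd them together with the RNA, increasing accidental overlap. Your chance correction addresses this, as long as it uses each cell's own granule coverage within the cytoplasm or axon being scored.

You should see a higher chance-corrected fraction of Map1b spots overlapping FMRP granules in the Dynlrb1-depleted neurons, roughly twice the non-targeting value, or somewhat less if spots merge in crowded cell bodies. Total Map1b signal per neuron should stay about the same.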